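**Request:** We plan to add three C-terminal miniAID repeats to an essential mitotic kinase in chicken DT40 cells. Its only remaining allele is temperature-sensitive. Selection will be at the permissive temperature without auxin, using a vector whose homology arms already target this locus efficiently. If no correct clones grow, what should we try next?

**Reply:** Poor targeting is most people's first thought, but your arms are proven.

Consider instead that your sole working protein would bear both a mutation and an attachment. Attachments can reshape interactions while apparently just sitting there. Even a little dye changes how peptides seem to mix in fibers, probably by disturbing their contacts.

We would suspect that your degron leaves too little kinase activity, so more screening would mostly find mistargeted or suppressed clones. Trimming it may not help. Budding yeast dbf2-2 dbf20Δ cells die with one repeat or three, uninduced. What works there is introducing the dominant downstream bypass CDC14-TAB6-1 first, which sustains the three-repeat strain while galactose plus auxin still halts proliferation.

Test our suspicion by tagging while a removable wild-type transgene is expressed. Clones should appear, then die when it is removed. If so, install a known suppressor of your pathway before tagging, provided one exists that won't mask your measurement, and confirm that induction still stops growth.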